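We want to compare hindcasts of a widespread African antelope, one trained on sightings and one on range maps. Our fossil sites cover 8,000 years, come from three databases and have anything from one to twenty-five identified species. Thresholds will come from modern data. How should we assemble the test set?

With records so uneven you'll be tempted to keep only the best, but a retained fraction can lack a whole category of cases. When protein-bound bacterial DNA is collected from one extraction layer, some silenced regions go missing, probably because they partition elsewhere.

Here the missing category would be predicted-unsuitable places. Rich sites, including those without your antelope, can concentrate in predicted-suitable areas. On the slim evidence available, expect dropping poor sites to reduce specificity, the true skill statistic and AUC, and to increase sensitivity and precision, with neither model having changed.

So include everything first, and use richness cutoffs to test the comparison. Increase the minimum by one species until you reach five to ten, or either presences or absences become scarce. Record counts and prevalence each time, and check that the winner stays the same.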